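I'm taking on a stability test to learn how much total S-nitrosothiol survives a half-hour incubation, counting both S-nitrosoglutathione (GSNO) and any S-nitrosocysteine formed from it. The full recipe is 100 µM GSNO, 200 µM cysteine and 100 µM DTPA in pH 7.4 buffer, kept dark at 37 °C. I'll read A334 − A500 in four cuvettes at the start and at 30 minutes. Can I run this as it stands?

Most people would ask about stray metal ions speeding decomposition, but the DTPA is there to bind them.

What catches my eye is the reliance on one late optical reading of a reacting solution. If a newly formed substance absorbs where the original did, it fills in the lost signal and too much appears to survive. GSNO assays suffer from this when a thiol meets roughly 10 µM selenite or more. A334 falls, then secondary products raise it again despite the A500 correction, and only a time course reveals how far the reaction went.

Those products need selenite, however, and this recipe has none. Cysteine alone can't supply them, so that objection to an endpoint doesn't apply.

I'll run the four cuvettes as planned, divide each final corrected absorbance by its starting value, and report the mean fraction remaining. I expect only minor loss.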